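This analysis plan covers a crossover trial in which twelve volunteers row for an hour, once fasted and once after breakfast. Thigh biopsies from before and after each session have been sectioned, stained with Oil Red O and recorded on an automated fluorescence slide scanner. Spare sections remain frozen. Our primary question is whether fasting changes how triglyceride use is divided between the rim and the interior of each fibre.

Regional conclusions will require restaining spare sections with BODIPY 493/503. Oil Red O shifts signal outwards and can make fibre-wide depletion appear confined to the rim. Neither automation nor crossover removes a bias present in every section. We will calculate 100 × stained area / region area for rim and interior, then test the region-by-time interaction and its dependence on feeding. Because evidence favouring BODIPY is limited, we will compare both dyes on adjacent sections. Without confirmation, we will report staining changes only and state that central depletion may have been missed.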